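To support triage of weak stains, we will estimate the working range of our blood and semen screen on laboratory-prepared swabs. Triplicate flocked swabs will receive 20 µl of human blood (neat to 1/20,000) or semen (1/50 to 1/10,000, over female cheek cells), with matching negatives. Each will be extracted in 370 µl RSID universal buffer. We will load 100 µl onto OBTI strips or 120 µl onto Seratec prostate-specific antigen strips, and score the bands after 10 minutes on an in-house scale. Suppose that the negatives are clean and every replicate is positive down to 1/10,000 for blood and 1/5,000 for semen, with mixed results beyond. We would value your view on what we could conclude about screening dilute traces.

If this screen later missed a dilute trace despite good controls, where would I look? I would first suspect the universal buffer, since neither strip was designed for it, and a control line would not reveal poor elution or weakened antigen binding. But the dilution series passes through that same swab, buffer and strip, so any penalty is already included in the result. The last consistently positive swabs carry only 2 nl of blood or 4 nl of semen, with roughly a third or less reaching the strip. Serious interference is hard to reconcile with that sensitivity.

I would next consider the stain itself. Aged or washed material may yield less intact antigen than prepared swabs do. That limits extrapolation to casework, but it does not undermine the laboratory range you set out to estimate.

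I would conclude that the screen works in universal buffer and is suitable for triaging dilute traces, with consistent detection on these swabs from neat to 1/10,000 for blood and from 1/50 to 1/5,000 for semen. Beyond those dilutions detection is intermittent, so a negative strip does not exclude a smaller trace.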